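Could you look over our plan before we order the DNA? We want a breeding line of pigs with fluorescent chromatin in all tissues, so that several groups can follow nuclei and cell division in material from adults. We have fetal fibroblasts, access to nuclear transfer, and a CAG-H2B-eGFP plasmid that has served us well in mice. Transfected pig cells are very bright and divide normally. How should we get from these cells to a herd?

I would change the construct first. Pigs expressing H2B-eGFP strongly from CAG can look normal at birth, then develop hind limb lameness, tremor and ataxia at three to five months, with axonal degeneration severe enough to require euthanasia. Healthy cultures and mice do not rule this out. Excess histone fusion is the likely cause, so let the endogenous beta-actin gene, ACTB, drive the reporter. Expect about half the brightness, which is ample for conventional live chromosome imaging.

1. Direct Cas9 to the ACTB 3′ untranslated region, preserving the coding sequence, stop codon and native polyadenylation signal.
2. Make a circular donor with an encephalomyocarditis virus internal ribosome entry site (IRES) followed by porcine H2B-eGFP, between homology arms of about 1 kb each. Include no promoter, extra polyadenylation signal, drug marker or intact guide target. One transcript will yield actin and reporter separately.
3. Sort fluorescent fibroblasts about four days after transfection, expecting roughly 2% positives, and grow single-cell colonies.
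4. Verify both junctions and a remaining wild-type allele with primers outside the arms. Use heterozygous colonies with uniform nuclear signal for nuclear transfer, without favoring the brightest.
5. Follow gait in founders and offspring well beyond five months before expanding. Examine brain, spinal cord and muscle from any affected pig.
6. Breed to wild types, expecting about half carriers. Keep the line heterozygous, since homozygotes are unassessed.
7. Compare GFP with DAPI in frozen sections of every tissue you need. Paraffin processing destroys the fluorescence, so paraffin sections require anti-GFP antibody.

This design can give healthy breeding adults, but experience is limited and no safe expression threshold is known. The dose explanation is also unproven, because integration method and other construct features could contribute. Your own long follow-up is therefore essential.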